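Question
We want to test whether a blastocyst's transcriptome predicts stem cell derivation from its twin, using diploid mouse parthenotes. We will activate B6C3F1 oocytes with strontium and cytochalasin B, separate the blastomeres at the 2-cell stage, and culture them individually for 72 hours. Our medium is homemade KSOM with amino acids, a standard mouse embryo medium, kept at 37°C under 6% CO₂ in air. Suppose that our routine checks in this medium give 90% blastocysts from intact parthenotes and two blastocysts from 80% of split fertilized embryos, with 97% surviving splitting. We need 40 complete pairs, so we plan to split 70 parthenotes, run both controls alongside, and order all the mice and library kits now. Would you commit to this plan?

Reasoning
The arithmetic looks comfortable at first. Seventy embryos, with 97% surviving and 80% giving two blastocysts, make about 54 pairs. If I charge each twin a further 10% for being a parthenote, I get 44. I need 57% of split embryos to succeed, so the margin is already thin, and it assumes that splitting and parthenogenesis impose independent costs.

Could the strain arrest at the 2-cell stage, or the activation be harmful, or the homemade medium simply be bad? The 90% from intact parthenotes argues against all three. Clumsy separation doesn't fit 97% survival. Seventy-two hours from the 2-cell stage should also be long enough for cavitation.

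What I can't dismiss is the combination. Confidence in splitting comes from fertilized embryos, which have both parental genomes and enough reserve to lose half their cells and still cavitate. Intact parthenotes lack the paternal contribution but keep their full cell number and their zona. From general knowledge, they tend to have fewer cells and more cell death, which a blastocyst percentage hides. My experimental embryos would face both handicaps, alone, at atmospheric oxygen, in a lean medium optimized on intact fertilized embryos. Each control could be passing because it retains the very thing that compensates for its handicap.

If that is so, the loss could be abrupt, and needing both twins magnifies it. With half the blastomeres succeeding independently, I would get about 17 pairs. Running the controls alongside wouldn't protect me, because both could look excellent while the experiment failed. I don't know that it will fail, but none of my numbers measures the embryo I actually need.

So I would not commit yet. I'll order enough mice to split about 40 parthenotes, dividing them between our KSOM and a richer embryo-compatible medium, such as supplemented alpha-MEM, and count complete pairs with visible inner cell masses at 72 hours. The remaining mice and the library kits can wait until that yield tells me which medium to use and how many embryos to split.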